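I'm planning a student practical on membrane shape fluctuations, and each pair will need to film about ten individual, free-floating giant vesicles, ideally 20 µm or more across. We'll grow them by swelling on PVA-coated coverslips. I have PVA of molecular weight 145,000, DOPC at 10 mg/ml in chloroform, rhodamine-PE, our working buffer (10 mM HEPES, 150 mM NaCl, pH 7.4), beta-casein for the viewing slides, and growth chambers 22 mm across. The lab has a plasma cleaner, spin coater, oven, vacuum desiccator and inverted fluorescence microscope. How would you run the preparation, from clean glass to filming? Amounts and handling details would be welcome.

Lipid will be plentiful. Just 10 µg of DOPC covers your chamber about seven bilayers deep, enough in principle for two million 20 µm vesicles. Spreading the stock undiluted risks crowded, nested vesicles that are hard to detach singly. PVA swelling tolerates salt, but does growing well mean detaching singly? Only experiment can answer that, and the evidence so far is limited. At 150 mM NaCl, vesicles tend to form packed domes on the gel, and tapping frees them as clusters, recognizable as bunches of touching rings. I would therefore grow fewer and lift them off with gentle flow.

Spin coat plasma-cleaned coverslips with 5% PVA and dry at 50°C for 30 minutes. Dilute DOPC to 1 mg/ml in chloroform with 0.2 mol% rhodamine-PE, spread 5 µl per chamber and dry under vacuum for two hours. Swell for an hour in 1 ml of buffer. Slowly pipette 200 µl up and down just above the surface, without knocking the chamber. Move the suspension with a cut tip to slides pretreated for five minutes with 3 mg/ml casein, and film isolated, flickering vesicles.

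That load is only a starting point, so inspect a trial harvest. Use less lipid if it is clustered, and deflate slightly if the vesicles are taut.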